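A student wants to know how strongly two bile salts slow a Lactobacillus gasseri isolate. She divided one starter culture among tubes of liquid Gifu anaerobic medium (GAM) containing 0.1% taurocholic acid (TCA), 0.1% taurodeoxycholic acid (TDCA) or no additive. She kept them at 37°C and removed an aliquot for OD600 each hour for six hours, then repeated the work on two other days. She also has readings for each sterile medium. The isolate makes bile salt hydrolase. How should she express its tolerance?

The deoxycholate in this experiment is the taurine conjugate. Its glycine counterpart, glycodeoxycholic acid (GDCA), can gradually solidify GAM cultures at 0.1%, on limited evidence, and is therefore started at 0.05% for serial sampling. None of her tubes contains GDCA. TDCA and TCA remain usable at 0.1%, so the ordinary calculation applies. Hydrolase activity does not alter that decision, because even a strain that forms precipitate over days on TDCA agar can be followed for hours in broth.

The calculation follows from what the photometer sees. Suspended cells scatter light away from the detector, and the medium adds a background of its own. Within the instrument's linear range, a reading at time t is approximately

OD(t) = B(t) + k × X(t),

where B is the background, X is the biomass concentration and k depends on the optics and the cells. An aliquot of a mixed liquid culture has the same X as the tube it came from.

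First, remove B by subtracting the matching sterile medium from each reading. This leaves k × X(t).

Next, divide the corrected treated value by the corrected bile-free value from the same hour and day. Provided the cells scatter light similarly in both tubes, k cancels:

Relative turbidity (%) = 100 × (treated OD − treated blank) / (control OD − control blank).

Because the tubes began with the same inoculum, a value near 100 means that the treated culture kept pace, while a value near 50 means that it holds roughly half as much biomass.

Finally, calculate this separately for each day and plot the mean and spread against time for each salt. A falling curve can reflect slower growth alone, so a claim of killing would need colony counts. For her question about slowed growth, she can use the data she already has.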